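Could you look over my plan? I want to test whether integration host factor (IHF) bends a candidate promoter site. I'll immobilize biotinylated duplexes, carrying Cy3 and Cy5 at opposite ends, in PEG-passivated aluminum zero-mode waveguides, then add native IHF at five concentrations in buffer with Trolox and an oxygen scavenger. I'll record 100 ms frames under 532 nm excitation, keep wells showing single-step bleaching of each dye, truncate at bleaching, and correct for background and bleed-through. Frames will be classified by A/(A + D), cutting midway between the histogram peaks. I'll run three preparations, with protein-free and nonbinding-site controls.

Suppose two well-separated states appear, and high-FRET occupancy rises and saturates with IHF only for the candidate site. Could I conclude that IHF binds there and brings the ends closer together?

Reading A/(A + D) as distance is most straightforward on glass, where every molecule has much the same optical surroundings. An aluminum waveguide lacks that uniformity, because nearby metal changes excitation, emission and quenching according to position and wavelength. I would therefore distrust any conversion of these ratios into nanometers. The claim, however, needs only the direction of a change.

Could the wells manufacture two states? Different attachment positions could broaden or even split the histogram, but those positions are set before IHF arrives. They would not explain a population that grows and saturates with protein only when the candidate sequence is present. Binding might shift a dye relative to the wall, but a short tethered duplex moves only a little, and that effect should vary among wells rather than produce one clean new state.

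Next I consider the dyes, since a nearby protein can brighten cyanines. Brightening Cy3 by suppressing its isomerization increases both donor emission and transfer, leaving the ratio largely unchanged. Brightening Cy5 could raise the ratio, but that effect is usually modest and requires close contact, making it a poor explanation for well-separated peaks. IHF, meanwhile, folds roughly 35 base pairs into nearly a U-turn, which readily explains a large increase. Overly long duplexes could hide bending, but that would give a negative result.

Acceptor blinking or bleaching could mimic a low state, yet Trolox, oxygen removal and truncation address this, and single-step bleaching excludes wells holding several duplexes. Frames of 100 ms could blur fast exchange, but distinct peaks argue against serious averaging and make a midpoint threshold reasonable. Nonspecific binding or compaction should also appear with the nonbinding duplex, which the supposed result excludes.

I would go ahead as planned. Given that outcome, I would be quite confident that IHF binds the candidate site and brings the duplex ends closer together. The remaining risk from the metal mainly concerns exact distances and bend angles, which this conclusion does not require.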